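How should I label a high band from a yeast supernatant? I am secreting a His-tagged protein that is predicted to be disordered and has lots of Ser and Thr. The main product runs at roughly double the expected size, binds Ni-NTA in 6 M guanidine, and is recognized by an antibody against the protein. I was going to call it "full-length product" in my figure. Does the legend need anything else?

For now, give its apparent mass and reactivity, and say that it may be truncated. Yeast proteases readily cut disordered chains, and O-mannosylation can more than hide the loss, so even a short piece may run above the whole protein's expected position. Capture in guanidine doesn't prove that the tag remains, either. Tagless pieces can come along, probably through native histidines. That mechanism is inferred from limited evidence, and you could test it by mutation.

Here is how to identify the band.

1. Annotate exposed Lys and Arg residues, likely glycosylated stretches, and histidine clusters, counting even three alternating histidines. If one cut can part the tag from the latter two, a tagless glycosylated fragment is a prime suspect. Without a cluster, it is less likely.
2. Run anti-His and anti-target Westerns, preferably on constructs tagged at opposite ends. Seeing only the C-terminal tag suggests N-terminal loss. Check stained gels for small fragments that blot poorly.
3. Above all, get Edman reads on each main band, the highest included, and allow for overlapping starts. The maximum polypeptide mass is roughly 110 Da times the number of residues from the start to the construct's end. Peptide MS searched with nonspecific cleavage confirms identity, but long or glycosylated peptides can go missing, and leader peptides may represent a minor species.
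4. Use periodic acid–Schiff staining and broad-specificity α-mannosidase, with a lane of enzyme alone. Staining and a downshift support O-mannosylation if there are no N-glycosylation sites. PNGase F won't remove O-glycans. The digested band can't give you length, because sugars may remain and contaminating proteases may trim it.
5. Redo the prep with protease inhibitors. If nothing changes, cleavage probably preceded purification. Resequence any product from a protease knockout, since a nearby cut by another enzyme can look identical.

Accept an assignment when it accounts for the start, both Westerns, nickel binding and any small fragments. Your proposed label needs evidence for both termini.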